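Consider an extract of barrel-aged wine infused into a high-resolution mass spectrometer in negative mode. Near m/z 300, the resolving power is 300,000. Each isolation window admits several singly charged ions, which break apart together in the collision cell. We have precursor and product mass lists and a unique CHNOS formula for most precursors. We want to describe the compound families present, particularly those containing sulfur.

Begin with peak width, m/R, which here is 1 mDa. Two ions separated by δ, much less than this width, produce one apparently symmetrical peak near m₁ + fδ, where f is the second ion's signal fraction. For δ = 0.2 mDa and f = 0.3, the shift is only 0.2 ppm. The first ion's formula still fits, even if the second contains P, Cl or F.

On fragmentation, each ion can lose only its own atoms, so Δm = precursor m/z − product m/z reports on its elements. A true CHOS ion cannot lose HCl. Requiring losses to fit the assigned formula therefore removes exactly the observations that could refute it. The procedure follows from this.

1. Differences must be accurate, so recalibrate on CO₂ and H₂O losses. Retain unassigned peaks, which may come from hidden ions.
2. Only listed losses can be found, so gather ideally thousands from negative-mode references, with formulas and classes, including phosphorus and halogen losses.
3. Parentage is unknown, so compute measured Δm for all pairs per window. Match at ±0.2 mDa, then adjust using standards.
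4. Before filtering, divide each precursor's matches into compatible and contradictory sets. Sulfur losses should fall mostly on CHOS precursors, and nitrogen losses on CHNO precursors.
5. Many pairs produce coincidences, so try decoys and several tolerances. Barely fragmenting precursors should match almost nothing, which does not show purity.
6. Flag peaks with recurring P, Cl or F losses above chance and reassign with those elements. Seek higher resolution or ³⁷Cl (+1.9970 Da, about 32% per atom). A ³⁴S signal cannot exclude companions.
7. Describe consistent precursors by their proportions of putative classes, discounting CO₂ and H₂O losses and comparing similar intensities.

Matches prove neither parentage nor structure. Support comes from limited terrestrial organic matter data, so check performance in wine by spiking known compounds.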